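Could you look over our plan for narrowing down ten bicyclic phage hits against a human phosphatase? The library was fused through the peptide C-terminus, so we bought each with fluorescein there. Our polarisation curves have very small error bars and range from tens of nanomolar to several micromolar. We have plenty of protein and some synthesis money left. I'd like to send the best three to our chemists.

A polarisation curve measures the affinity of the whole conjugate, dye included. Fluorescein can weaken binding a hundredfold even at the end that carried phage, and small error bars won't reveal it. Little is known about how frequently this occurs, so check before cutting anything.

Spend first on all ten unlabelled peptides, then on N-terminal conjugates with short spacers.

Determine each tracer's Kd at about 1 nM, fitting anisotropy to the bound fraction [S − √(S² − 4RL)]/(2L). Here R is total phosphatase, L is total tracer and S = R + L + Kd. A large gap between label positions points to interference.

Next, add enough phosphatase to bind 50–80% of a tracer and titrate in unlabelled peptide. Fit the full competitive equilibrium with that tracer's Kd to account for depletion. Use surface plasmon resonance if values gather near the phosphatase concentration, or if a hit cannot displace another family's tracer and might bind elsewhere.

Send the three with the best unlabelled affinities, and ask the chemists to remeasure after adding cargo.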